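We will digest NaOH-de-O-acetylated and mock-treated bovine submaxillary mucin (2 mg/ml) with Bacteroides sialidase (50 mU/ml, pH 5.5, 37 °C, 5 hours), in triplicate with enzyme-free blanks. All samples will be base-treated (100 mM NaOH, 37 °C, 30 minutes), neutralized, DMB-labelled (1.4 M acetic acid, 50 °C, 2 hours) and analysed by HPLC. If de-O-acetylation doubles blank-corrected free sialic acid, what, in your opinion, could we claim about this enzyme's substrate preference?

DMB reacts with the α-keto acid of free sialic acid, so glycosidically bound residues give no signal unless something releases them. The final base treatment converts O-acetylated forms to their parent sialic acids, making detection comparable between the two substrates.

The handling itself could release some sialic acid. The linkage is stable to mild base and largely stable at pH 5.5, but warm acetic acid will hydrolyse a portion during labelling. The enzyme-free blanks undergo the same steps, however, and both substrates are de-O-acetylated before they meet the acid. An inactive enzyme would therefore give corrected values near zero for both. Digests retain less bound material than blanks, so subtraction slightly overcorrects, but roughly in proportion to enzymatic release, which largely preserves the ratio.

NaOH pretreatment could also improve access by releasing glycans through β-elimination. Under mild conditions this is much slower than ester hydrolysis, so it is unlikely to explain a doubling.

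The result would support the claim that this sialidase prefers non-O-acetylated sialic acids on this mucin, with O-acetylation limiting release. Specifically, removing the esters doubles release over five hours under these conditions. That is not a twofold difference in catalytic efficiency, since the endpoint may reflect exhaustion of susceptible residues. Nor does it identify the inhibitory acetyl position or show that O-acetylated residues are completely resistant.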